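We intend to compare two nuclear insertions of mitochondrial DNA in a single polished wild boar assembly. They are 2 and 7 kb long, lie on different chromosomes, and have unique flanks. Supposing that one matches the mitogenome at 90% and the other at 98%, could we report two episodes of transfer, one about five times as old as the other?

That ratio trusts one consensus at each locus, although both loci have a highly abundant counterpart among the reads. An abundant counterpart can apparently impose its bases on a rare sequence, and can do so at one place while sparing another. If mitochondrial reads did that here, two equally old insertions could look like separate episodes.

Your supposed gap is just the size that can separate assemblies of the very same pig insertion, probably through overwriting. So before claiming a fivefold age difference, find both loci by their flanks in independent assemblies and compare their identities to one mitogenome. If the 98% holds throughout and close relatives have an empty site, a younger event is credible. If it falls to about 90% elsewhere, withhold the date and rebuild your copy from flank-anchored long reads.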